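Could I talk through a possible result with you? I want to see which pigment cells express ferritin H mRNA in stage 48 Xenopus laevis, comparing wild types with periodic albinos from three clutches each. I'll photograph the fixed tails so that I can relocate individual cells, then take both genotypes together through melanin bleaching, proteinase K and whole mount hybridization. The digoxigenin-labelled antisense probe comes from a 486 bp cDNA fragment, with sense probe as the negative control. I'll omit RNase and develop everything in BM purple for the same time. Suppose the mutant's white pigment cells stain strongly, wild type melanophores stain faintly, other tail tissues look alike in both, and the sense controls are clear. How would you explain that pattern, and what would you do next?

Let me start with what the controls buy you. Clear sense controls argue against endogenous phosphatase, general probe trapping, or leftover pigment being mistaken for stain. Similar staining in the other tissues suggests comparable RNA preservation and development in the two genotypes. The photographs let you identify each cell even after its pigment has gone.

I do wonder about the bleaching, since the faint cells are the ones that held the most melanin. General RNA damage or altered permeability would affect both sets of tails, though, and the matching tissues argue against a difference there. To create your pattern, bleaching would have to remove most of the signal specifically inside melanophores while sparing their neighbours, in all three clutches. Peroxide bleaching of fixed Xenopus is routine and compatible with detecting melanophore transcripts, so I think that is unlikely. It also would not explain why the white cells stain strongly in their own right. I would take the contrast as real, although BM purple won't give you a fold change.

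Biologically, the white pigment cells in this mutant are thought to come from the melanophore lineage, yet they contain reflecting platelets. High ferritin H would fit an altered differentiation programme. Since ferritin H oxidizes iron for storage, it could also reflect different iron handling or oxidative stress. The staining can't tell you whether it helps cause the phenotype or follows from it, and ferritin is heavily regulated at translation, so protein may not track mRNA.

Next I would quantify the difference by RT-qPCR on isolated cells of each type, stain for ferritin protein, and examine earlier stages with a lineage marker such as dct to see when expression diverges. My reading is that the mutant's white pigment cells contain more ferritin H mRNA than wild type melanophores, as a cell-specific change within the tail.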